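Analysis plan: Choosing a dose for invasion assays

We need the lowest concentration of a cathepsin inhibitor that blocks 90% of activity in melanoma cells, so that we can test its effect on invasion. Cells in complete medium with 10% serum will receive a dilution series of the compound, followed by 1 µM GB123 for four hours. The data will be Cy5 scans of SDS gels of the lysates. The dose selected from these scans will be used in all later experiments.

Fluorescence in these lanes has two main origins. Active cathepsins capture probe through its warhead, while serum albumin picks up non-quenched probe without that reaction and remains fluorescent after SDS-PAGE. Since inhibition spares the albumin signal, a curve built from whole lanes could level off short of 90% and lead us to overdose the cells.

We will therefore proceed in four steps.

1. We will include amide GB125 and a one-hour pretreatment with 50 µM JPM-OEt, expecting strong 66 kDa signal in both controls as well as the GB123 lanes.
2. We will accept bands around 24–35 kDa only if JPM-OEt suppresses them and GB125 does not label them.
3. For each accepted band, we will calculate inhibition as 100 × (1 − treated intensity/DMSO intensity), after local background subtraction.
4. We will fit those values and choose the lowest dose reaching 90% for every accepted band.

Quenched GB119 would give much weaker albumin signal but might overlook cathepsin B. Existing evidence is only qualitative, so we will measure albumin's contribution on our own gels.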